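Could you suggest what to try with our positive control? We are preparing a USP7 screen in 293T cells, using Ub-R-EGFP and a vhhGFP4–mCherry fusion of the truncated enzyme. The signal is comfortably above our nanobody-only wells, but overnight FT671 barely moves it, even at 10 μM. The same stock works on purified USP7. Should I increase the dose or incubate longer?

Change the nanobody first. Tightly bound USP7 can preserve nearly all the signal without catalysis, well above your nanobody-only level, so more drug is unlikely to help. Loosen its grip by making R35Q in vhhGFP4, at the arginine immediately preceding the conserved framework 2 tryptophan. Compare active, catalytically dead and enzyme-free versions at equal mCherry. You want only the active version to stay bright, and FT671 should then dim it. If the dead fusion remains bright, try E103Q instead. Avoid combining the mutations, because that loses the benefit of recruitment.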